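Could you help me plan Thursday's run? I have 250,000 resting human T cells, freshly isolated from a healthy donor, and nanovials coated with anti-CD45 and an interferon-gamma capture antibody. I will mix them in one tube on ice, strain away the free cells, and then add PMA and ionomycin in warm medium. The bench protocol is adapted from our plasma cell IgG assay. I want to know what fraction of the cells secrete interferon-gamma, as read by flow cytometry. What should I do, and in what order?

A hasty plan would treat these cells like plasma cells, adding a soluble blocking antibody and stopping capture at 30 minutes. The blocker would have nothing to intercept, and the short incubation would miss most responders.

Blocking matters when cells are already secreting as they meet capture-coated nanovials. Plasma cells release some IgG even on ice, and it spreads through the shared liquid and labels nanovials holding non-secretors. Your cells are resting and receive their stimulus only after loading and straining. They release essentially no interferon-gamma while crowded together, so ordinary loading is right.

1. Remove dead cells and debris, then wash and chill the cells and suspend them in 50 µL.
2. Add them to about 350,000 concentrated nanovials, which gives 1.4 per cell. Pipette throughout the pellet for 30 seconds on ice.
3. Add 1 mL of cold, biotin-free medium and leave the tube undisturbed on ice for one hour.
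4. Collect the nanovials on a 20 µm strainer and rinse twice with 1 mL of cold buffer.
5. Invert the strainer and flush with 2 mL into a buffer-precoated tube. Spin at 300 × g for five minutes at 4 °C.
6. Resuspend in warm medium and reserve an unstimulated portion. Add PMA and ionomycin to the rest, and rotate both at 10 rpm at 37 °C. Leave out brefeldin A and monensin, which stop secretion.
7. Allow hours for capture, because the cells must first make the cytokine. On this first run, sample at two, three and four hours, and choose a time when responders are distinct but their signal is still rising.
8. Wash and stain on ice for interferon-gamma, CD3 and viability.

Gate on nanovials holding one live T cell, set the threshold from the unstimulated portion, and report the fraction above it. Check empty nanovials in the stimulated tube as your usual background control.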